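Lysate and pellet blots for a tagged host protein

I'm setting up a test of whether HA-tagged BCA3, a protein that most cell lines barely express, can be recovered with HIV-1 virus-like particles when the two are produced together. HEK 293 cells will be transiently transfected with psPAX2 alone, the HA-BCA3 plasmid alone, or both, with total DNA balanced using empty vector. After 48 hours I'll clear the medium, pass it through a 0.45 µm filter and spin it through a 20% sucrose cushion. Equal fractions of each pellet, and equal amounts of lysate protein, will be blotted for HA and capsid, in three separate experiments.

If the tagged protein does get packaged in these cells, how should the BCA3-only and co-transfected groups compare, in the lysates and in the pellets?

Transient transfection will put BCA3 far above its usual level, and an abundant protein can enter budding particles passively. That would matter for a claim of selective packaging at natural levels. Your question is whether it can be recovered with particles in these cells, and either route of entry gives the same expected pattern. The BCA3-only group is also overexpressing it, so it shows how much reaches the pellet without particles.

In the lysates, both groups should show a clear HA band of broadly similar strength, perhaps somewhat weaker with co-transfection as the plasmids compete for expression. Only the co-transfected group will show Gag and capsid.

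In the pellets, the co-transfected group should show HA-BCA3 alongside p24 capsid, while the BCA3-only group should have no capsid and little or no HA, with any trace likely coming from extracellular vesicles. The psPAX2-only pellet should contain capsid without HA. If BCA3 is packaged, you should therefore see comparable HA in the two lysates but clearly more in the co-transfected pellet across your three experiments.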